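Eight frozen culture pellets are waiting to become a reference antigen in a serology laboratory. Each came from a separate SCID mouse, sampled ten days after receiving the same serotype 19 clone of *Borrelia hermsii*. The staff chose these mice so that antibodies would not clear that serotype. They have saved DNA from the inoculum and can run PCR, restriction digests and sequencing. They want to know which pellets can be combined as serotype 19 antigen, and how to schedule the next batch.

Each pellet descends from cells that could, at any generation, copy a silent vmp gene into the expression locus. Antibodies only select among the results. Without them, the founder persists while variants accumulate.

With switching probability r per generation, equal growth and negligible reversion, the founder fraction after g generations is (1 − r)^g. The variant fraction is therefore roughly rg. Rates of 0.0001 to 0.001 over 30 to 50 generations give 0.3 to 5 percent.

That estimate suggests routine typing would look clean, but it is an unsafe guide. Expect most day-10 cultures to be visibly mixed. Faster switching, unequal growth, outgrowth or PCR bias could explain the gap. The cause is unsettled and the evidence is narrow, so type your own material.

First, type the inoculum as the reference, and amplify the expression locus from each pellet separately. Run the products uncut and digested. One template gives fragments that sum to its length, so an excess total or extra bands beside the founder's suggest a mixture, provided digestion is complete.

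Second, inspect the traces. Different templates superimpose their peaks even when the founder remains the best match.

Third, settle ambiguous reads by deep sequencing or amplicon cloning. One clone misses a variant at fraction f with probability 1 − f, so n clones detect it with probability 1 − (1 − f)^n. Five clones miss a 20 percent variant about a third of the time.

Fourth, combine only pellets pure enough for the assay, and verify the protein by immunoblot. If few qualify, reclone and retype, or consider recombinant Vmp.

Above all, reduce g next time by harvesting earlier and limiting outgrowth. Start a pilot around day 3 and type serial samples, because undetectable switching at that point is known from immunocompetent mice and remains untested in SCID mice.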